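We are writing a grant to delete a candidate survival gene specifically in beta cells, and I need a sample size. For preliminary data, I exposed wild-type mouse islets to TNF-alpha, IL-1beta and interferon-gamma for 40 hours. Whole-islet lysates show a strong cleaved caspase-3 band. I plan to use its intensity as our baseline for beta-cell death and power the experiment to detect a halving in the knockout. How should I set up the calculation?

That band cannot supply your baseline. These cytokines kill non-beta cells too, so halving beta-cell death need not halve the signal. Even streptozotocin, selective near 1 mM over 16 hours, kills almost all islet cells at 1.5 mM. Selectivity needs measuring.

Repeat your exposure, combine supernatant with dispersed islets, and run flow cytometry with a beta-cell marker and viability dye. Dying cells can lose their marker, so calculate each type's survival as its living percentage of all cells, dead included, divided by the corresponding vehicle percentage. Power the grant on beta-cell survival and its variation between mice.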